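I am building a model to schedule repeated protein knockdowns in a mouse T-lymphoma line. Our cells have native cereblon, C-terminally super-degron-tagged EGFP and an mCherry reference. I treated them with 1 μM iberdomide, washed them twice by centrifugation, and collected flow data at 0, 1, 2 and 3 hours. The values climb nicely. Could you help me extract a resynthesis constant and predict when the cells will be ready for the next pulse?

The standard move is to fit an exponential approach to baseline, but here it would predict a recovery that you cannot count on. After 100 nM to 1 μM iberdomide, the reporter is lower at 6 h than at 3 h, even when washed again. Your series stops before the downturn, so the next pulse could land on cells that are still depleted.

Build the schedule on a new run at about 10 nM. Native mouse cereblon supports degradation at that dose with a half-life of around 30 minutes. Your hundredfold excess adds little speed and only modestly deepens the knockdown.

First, expose cultures to 1, 3, 10 and 30 nM for 6 h. Carry all four forward, because the boundary for relapse between 10 and 100 nM has not been mapped.

Second, rinse and resuspend in drug-free medium. Put vehicle cultures through the same spins, and maintain continuously treated cultures for comparison.

Third, collect a pretreatment sample and samples at 0, 3, 6 and 24 h after washing. Since you want a rate, add 0.5, 1 and 2 h.

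Fourth, take geometric means within the mCherry-positive gate. Calculate R = (EGFP − background)/mCherry, and model R(treated)/R(vehicle).

Fifth, select the lowest dose giving sufficient knockdown with 6 h and 24 h values close to or above the 3 h value. Answer any relapse by cutting the dose before you add spins.

Only then should you fit the recovery, leaving both rate and plateau free. Expect approximately 70% of baseline at 3 h and a similar level a day later. Do not fix the rate from ordinary EGFP's day-long half-life, which underestimates the early return severalfold. Schedule the next pulse on the confirmed plateau, and measure a second full cycle, because one good washout does not establish how repeated pulses behave.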